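This method is for comparing agonist potencies with a cellular signal that accumulates, such as a luciferase reporter. Dividing EC50 values from one endpoint can give a ratio that holds only at that time. In THP-1 interferon reporter cells, the EC50 of the STING agonist diABZI-3 falls about 100-fold between 8 and 24 hours, while that of SR-717 falls about twofold. Although diABZI-3 is more potent at both times, its lead is roughly 70 times larger at the later one.

Slower onset probably contributes: at equally effective doses in these cells, STING phosphorylation peaks about an hour later with diABZI-3. Longer-lasting exposure or signaling could also widen the gap. The lag itself might reflect a partly inhibited STING assembly, or simply slow uptake or binding at diABZI-3's much lower concentrations.

To check your own pair, run full dose-response curves at an early and a late time, such as 8 and 24 hours, in three independent experiments. Extend the dilutions to cover a 100-fold shift, and confirm that the curves reach both plateaus at each time. Calculate R = EC50_B / EC50_A at each time, and test across experiments whether log R changes.

If the ratio moves, start by reporting each value with its time, and add a later reading to see whether it levels off. Then measure whether onset differs. One way is to follow an upstream marker, such as STING phosphorylation, over 0.5–6 hours at each compound's EC80, recording which readout time defined that dose. Equally effective doses can differ greatly in concentration, so a lag alone does not show that binding mode is responsible.

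These sizes apply to this pair in THP-1 cells and are not correction factors. For other agonists, cells or accumulating readouts, include a second time whenever it is cheap, even if the compounds have similar binding modes or potencies. Check that the ratio moves before investing in a detailed time course.

A single ratio is appropriate for measurements shown to be at equilibrium, or for a window over which it holds within error. If only one endpoint is available, say that the ratio rests on that time alone. By default, measure at two times and report every potency ratio with its readout time.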